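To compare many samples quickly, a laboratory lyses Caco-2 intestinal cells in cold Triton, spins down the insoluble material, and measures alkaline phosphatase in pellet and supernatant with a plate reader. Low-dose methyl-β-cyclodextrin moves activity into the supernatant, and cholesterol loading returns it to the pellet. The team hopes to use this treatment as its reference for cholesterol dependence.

**1. Would the reversal plus a cholesterol measurement validate this reference?**

They would not, because they cannot show everything that was extracted. At low doses, proteins can become soluble as phosphatidylcholine and sphingolipids dwindle in proportion, although bulk cholesterol reads as normal. Loading can still reverse this, possibly by tightening the packing of the remaining lipids.

**2. What should accompany the plate readings?**

The team should quantify cholesterol, phosphatidylcholine and sphingolipids in membranes that have never met detergent. Vehicle, treated, reloaded and time-matched recovery samples are needed from three or more independent runs. With each lipid expressed per milligram of protein, the fraction removed is 1 − treated/vehicle. Published outcomes are mixed, and cholesterol often does fall, so the pattern must be checked locally.

**3. Which outcome would support the intended label?**

Only cholesterol should decrease, and loading should return both cholesterol and the pellet's share of activity to control values. If other lipids decrease, the reference demonstrates only a cyclodextrin effect that loading reverses. Lowering cholesterol synthesis would provide an independent test.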